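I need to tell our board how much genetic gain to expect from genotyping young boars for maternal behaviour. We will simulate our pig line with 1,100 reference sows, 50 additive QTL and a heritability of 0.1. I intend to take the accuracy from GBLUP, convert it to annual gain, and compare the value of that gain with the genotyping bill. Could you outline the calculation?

Predicted gain is proportional to accuracy, and GBLUP alone will understate it here. With about 50 additive QTL, a tuned random forest predicts simulated pigs better, especially from small, noisy reference sets. That edge ends by 100 QTL.

Tune on one replicate, fit both models to the others, and correlate predictions with the young boars' true values. For each, calculate gain as selection intensity × accuracy × genetic standard deviation ÷ generation interval.

Since the advantage is unproven in real herds, show the board both forecasts, and budget for comparing the models on your own sows.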